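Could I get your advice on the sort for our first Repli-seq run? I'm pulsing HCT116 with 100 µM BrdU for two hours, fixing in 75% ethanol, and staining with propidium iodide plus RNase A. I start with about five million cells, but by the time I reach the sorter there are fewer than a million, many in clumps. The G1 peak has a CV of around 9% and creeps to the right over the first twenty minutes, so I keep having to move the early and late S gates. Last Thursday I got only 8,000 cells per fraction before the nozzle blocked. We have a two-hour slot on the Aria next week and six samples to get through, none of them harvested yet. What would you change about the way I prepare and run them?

I'd fix the clumping first, since it probably explains both losses and clogs. Trypsinize to single cells, resuspend in 2.5 mL cold PBS with 1% FBS, and add 7.5 mL cold ethanol dropwise while gently vortexing. Fixed cells pellet poorly, so spin at 800 g for five minutes in a swinging bucket.

The drift suggests PI is still equilibrating. Stain at two million cells per mL in 50 µg/mL PI and 250 µg/mL RNase A for an hour, then filter through 35 µm mesh just before loading, still in stain.

Use the 100 µm nozzle, low flow and doublet gating, aiming for a CV under 6% and 20,000 cells per fraction. You have about fifteen minutes per sample, so test a spare on an analyzer beforehand. If it still clumps, sort pepsin-released nuclei.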